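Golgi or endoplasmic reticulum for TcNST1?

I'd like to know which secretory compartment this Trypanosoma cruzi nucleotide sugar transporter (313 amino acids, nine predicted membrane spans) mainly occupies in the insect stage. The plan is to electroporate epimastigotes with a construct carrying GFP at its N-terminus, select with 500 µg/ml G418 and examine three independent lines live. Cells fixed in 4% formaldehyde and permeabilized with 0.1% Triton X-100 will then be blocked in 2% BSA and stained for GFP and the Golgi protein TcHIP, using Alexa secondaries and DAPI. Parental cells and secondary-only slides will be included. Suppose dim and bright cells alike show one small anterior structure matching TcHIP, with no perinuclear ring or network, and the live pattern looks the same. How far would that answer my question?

The two compartments look very different in epimastigotes. The Golgi is a single small stack in the anterior region near the kinetoplast and flagellar pocket, whereas the endoplasmic reticulum forms a perinuclear ring and a network through the cell. Other small organelles lie near the Golgi, so the match with TcHIP is what identifies your structure.

Could GFP be choosing the location? On its own it spreads through the cytoplasm and nucleus, and it has no Golgi targeting signal. To mislead you, it would have to override the sorting of a nine-span membrane protein and send essentially all of it to the Golgi. When tagging disturbs such proteins, the usual outcome is retention in the endoplasmic reticulum, which you do not see. An N-terminal tag also leaves any C-terminal retrieval signal exposed. The tag is therefore an unlikely explanation.

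The same pattern in dim and bright cells argues against overflow caused by overexpression, and agreement with live cells excludes a fixation or permeabilization artefact. Parental cells and secondary-only slides cover background staining, while three lines guard against a peculiarity of one transfectant.

That result would answer your question well. You can report that TcNST1, visualized as an N-terminal GFP fusion, resides mainly in the Golgi of epimastigotes, with no detectable accumulation in the endoplasmic reticulum.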